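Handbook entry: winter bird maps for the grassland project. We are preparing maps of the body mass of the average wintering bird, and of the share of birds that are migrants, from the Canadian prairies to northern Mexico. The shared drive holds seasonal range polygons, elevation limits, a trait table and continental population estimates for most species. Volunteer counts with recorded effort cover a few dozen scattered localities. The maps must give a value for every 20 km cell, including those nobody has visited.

Give every species present in a cell the same weight, even though we want an average over individuals.

1. Overlay nonbreeding and resident ranges on an equal-area grid, removing elevations outside each species' limits. This excludes birds that winter elsewhere.
2. Keep species without population estimates, because they still belong to the community.
3. Log-transform mass so that a few huge birds do not control the mean.
4. For a cell with S species, calculate Σt/S, where t is log mass. Resist weighting by population divided by range area. That assumes uniform density across each range, and probably lets locally scarce species dominate. Omitting abundance biases a mean only if abundance covaries with the trait, and in winter birds local abundance can be almost unrelated to mass. Crude weights therefore remove little bias and can add a great deal of error.
5. Calculate each category's share as its species count divided by S. Separate full migrants, altitudinal migrants and nomads, since they move differently.
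6. Within each counted locality, correlate log abundance with log mass, and compare it among movement categories by analysis of variance. A strong relationship warns that common species' traits will be underrepresented.
7. Hold out widely spaced localities and calculate Σnt/Σn, where n is the effort-corrected count. Regress mapped on observed values, reporting R² and slope. Matching species richness is insufficient, because equally long lists can contain different birds.
8. Switch a metric to abundance weights only if they validate better, repeating the comparison on identical species sets to keep it fair. The nomad share is one possible exception.
9. Warn users that gradients may be less than half their true steepness, with high values underestimated.

Support comes mainly from North American winter counts, whose detection errors and rounding may favor equal weights, so always complete step 7.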